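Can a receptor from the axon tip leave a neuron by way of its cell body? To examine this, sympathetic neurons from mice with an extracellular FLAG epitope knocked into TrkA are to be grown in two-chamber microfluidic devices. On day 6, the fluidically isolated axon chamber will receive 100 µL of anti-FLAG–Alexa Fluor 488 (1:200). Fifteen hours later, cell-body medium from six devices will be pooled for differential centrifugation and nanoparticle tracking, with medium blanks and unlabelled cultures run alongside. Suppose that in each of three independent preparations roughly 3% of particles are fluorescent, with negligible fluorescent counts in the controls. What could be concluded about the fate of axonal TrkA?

Fluorescence tracking detects Alexa 488 on a diffusing particle, so the inference depends on the antibody having travelled with TrkA. Blanks and unlabelled cultures exclude background fluorescence, but cannot reveal antibody that arrived independently of the receptor.

One such route is uptake with bulk fluid. Assuming a stock near 1 mg/mL, the axons see roughly 30 nM antibody. A 100 nm vesicle filled with that medium undiluted would contain about 0.01 antibody molecules, whereas tracking generally needs multiple fluorophores per particle. Dilution within endosomes and by unlabelled vesicles from the cell body would lower the signal further. Fluid uptake therefore falls far short of making 3% of particles detectable. Non-specific adsorption could concentrate antibody, but is much less plausible than high-affinity capture by a receptor that these axons actively internalise and transport.

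Leakage of free antibody or aggregates into the cell-body chamber is another route, but fluidic isolation opposes it. Without receptor-mediated transport and release, fluorescent counts should therefore lie near background.

The best-supported conclusion is that some TrkA labelled at the axon surface travels retrogradely and is released from the cell-body compartment on extracellular particles, probably vesicles. Wild-type neurons given the same antibody would confirm specificity directly and should give few fluorescent particles. The 3% is the share of recovered particles with detectable label, so it does not measure the fraction of axonal TrkA exported. Nor does it show that the receptor remains full-length or active, or distinguish release by somata from release by neighbouring dendrites.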